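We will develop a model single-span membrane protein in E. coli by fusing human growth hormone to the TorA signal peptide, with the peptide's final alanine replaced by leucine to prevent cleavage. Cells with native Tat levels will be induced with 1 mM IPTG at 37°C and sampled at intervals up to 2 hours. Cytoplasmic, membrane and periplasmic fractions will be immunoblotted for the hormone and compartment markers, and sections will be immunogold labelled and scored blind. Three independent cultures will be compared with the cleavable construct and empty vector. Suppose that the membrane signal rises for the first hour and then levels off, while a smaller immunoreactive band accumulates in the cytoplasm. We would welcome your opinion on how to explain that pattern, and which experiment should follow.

The likeliest explanation is that membrane insertion reaches its limit while synthesis continues, and surplus precursor is clipped by cytoplasmic proteases. Follow this with a pulse-chase and fractionation at early and late times, with and without extra TatABC.

Native Tat capacity is easily exceeded at 1 mM IPTG. The exposed signal peptide is vulnerable to proteolysis, and losing it would leave roughly mature-sized hormone, about 22 kDa, stranded in the cytoplasm. The leucine substitution only prevents cleavage by signal peptidase, which acts on the periplasmic side.

Could uncleaved protein lodge in Tat and make the cells too sick to interpret? Tat can release uncleaved anchors sideways into the bilayer, and E. coli grows without this pathway in ordinary medium. Even impaired export of native substrates is therefore unlikely to shut cells down within two hours, and any lingering in the translocase would contribute to the same capacity limit.

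If this explanation is right, labelled precursor will chase into the smaller band, and extra TatABC will divert more of it into the membrane.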